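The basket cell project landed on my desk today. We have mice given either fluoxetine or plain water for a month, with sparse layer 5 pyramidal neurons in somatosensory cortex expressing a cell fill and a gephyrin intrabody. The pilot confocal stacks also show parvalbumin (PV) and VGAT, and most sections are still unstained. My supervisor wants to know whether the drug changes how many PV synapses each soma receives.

My first thought was to count boutons facing gephyrin puncta. But something like a fifth to a third of true inhibitory synapses on these somata have no detectable gephyrin, and intrabody imaging can leave about 60% of touching PV boutons without signal. I would mostly retain the large ones. Worse, if fluoxetine merely altered gephyrin content, I would report synapses gained or lost. Some bare boutons will belong to neighbouring cells, though, so I need independent postsynaptic evidence.

First, I will stain the remaining sections for PV, VGAT and the GABA-A receptor α1 subunit, making five channels with the fill and intrabody.

Second, I will switch off the gephyrin display, reconstruct each soma and mark every touching bouton that contains both PV and VGAT. I should find roughly 125, or about 0.15 per µm². I will rerun this with different minimum sizes, because a strict cutoff would throw out the very boutons I am trying to recover.

Third, I will call a contact a synapse only when α1 sits between the bouton and my cell. That rule still needs validating for confocal images, so I will shift the receptor channel to estimate chance matches and choose my distance limit accordingly.

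Fourth, I will turn gephyrin back on, step through all planes of each contact and enter detected or undetected. I must resist adjusting the threshold until everything matches.

Fifth, I will tabulate appositions, receptor-confirmed synapses and the gephyrin-positive fraction for every cell and mouse. That fraction is too variable for a single correction factor.

The evidence here is thin and other groups report mixed results, so I need to test it in our material. Bright dendritic puncta at the same depth would argue against failed labelling. I will also send some negative contacts for array tomography before claiming absolute numbers.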